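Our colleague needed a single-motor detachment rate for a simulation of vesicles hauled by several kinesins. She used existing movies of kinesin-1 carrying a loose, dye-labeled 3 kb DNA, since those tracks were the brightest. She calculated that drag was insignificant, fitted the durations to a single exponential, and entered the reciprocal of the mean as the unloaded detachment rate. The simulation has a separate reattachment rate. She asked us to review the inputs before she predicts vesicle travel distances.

Track durations measure the time until a motor leaves for good, which can span several attachments. Slowly diffusing DNA probably helps a released motor rebind before the camera registers a gap, and the drag calculation says nothing about this. With this cargo, durations may be about 35-50% too long, making her rate a quarter to a third too low. Her simulation then adds reattachment again and would overpredict travel.

The good fit offers no protection, because merged exponential runs are still exponential. If cargo converts an escape into hidden rebinding with probability p, then τ_cargo = τ_bare/(1 − p), assuming brief gaps and an unchanged intrinsic rate. A p of one third adds half to the mean.

She should image motor and DNA in separate colors, fit loaded and cargo-free tracks with the same cutoff, and bootstrap their ratio. She should then rerun the simulation with 1/τ_bare and report both durations. Simply dividing by 1.5 would be unsafe, since support for that factor is slim. It also does not apply to motors pulling on taut linkages, where detachment produces a backward slip.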